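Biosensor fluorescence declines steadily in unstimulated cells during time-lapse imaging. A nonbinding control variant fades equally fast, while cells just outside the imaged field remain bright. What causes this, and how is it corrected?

This is photobleaching. The nonbinding variant fading equally rules out a change in analyte, and the bright neighbouring cells show that the loss depends on illumination.

Cut the light dose first. Try a quarter of the excitation power and half the frame rate, recover signal with 2 by 2 binning, shutter between frames and focus using transmitted light.

For the remaining drift, subtract background and divide each trace by the normalized decay of the nonbinding control, imaged identically. Alternatively, fit an exponential to unstimulated cells and divide by that. Ratiometric sensors need each channel corrected separately, since they can bleach unequally.

Corrected unstimulated traces should be flat. If raw losses still exceed about 20%, reduce exposure further, because correction cannot restore signal quality.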